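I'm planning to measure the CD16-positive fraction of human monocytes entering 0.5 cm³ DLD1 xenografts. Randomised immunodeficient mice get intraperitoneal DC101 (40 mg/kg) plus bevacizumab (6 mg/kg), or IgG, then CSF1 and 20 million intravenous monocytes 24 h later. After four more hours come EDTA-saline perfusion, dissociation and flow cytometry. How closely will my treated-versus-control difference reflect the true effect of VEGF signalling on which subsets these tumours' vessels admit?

The detail I notice is the timing, since you harvest only 28 hours after dosing. DC101 blocks mouse VEGFR2 and bevacizumab neutralises the tumour's human VEGF, so I wonder whether you could be measuring lost vessels or smaller tumours. Appreciable shrinkage of an established xenograft takes days to weeks, though. Permeability will change within your window, and some immature vessels may start to regress, but most of the vascular bed should remain.

Then there is your readout. Fewer perfused vessels would reduce delivery of both subsets together, which largely cancels in a fraction. To mislead you, early pruning would have to remove a large share of vessels that particularly favour one subset, and that seems unlikely in a day. Four hours also leaves little time for recruited cells to change their CD16 expression.

So I expect the difference to reflect VEGF's effect on subset recruitment reasonably closely. Split each donor's preparation across both arms, compare within donor, and report each subset's count per gram to show which one moved.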